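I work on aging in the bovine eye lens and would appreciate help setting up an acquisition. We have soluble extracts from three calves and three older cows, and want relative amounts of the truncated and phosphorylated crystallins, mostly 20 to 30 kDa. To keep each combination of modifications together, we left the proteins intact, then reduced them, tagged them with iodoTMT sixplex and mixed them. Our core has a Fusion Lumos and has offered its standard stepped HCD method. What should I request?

Ask for back-to-back scans of each precursor, one using CID at 25% normalized energy and one using HCD at 80%, with a 2 m/z window. The gentle scan tells you which crystallin form you have, and the harsh one frees the reporters that an intact protein largely retains under sequencing conditions.

The core's method could leave three quarters of your tagged identifications missing channels. With the pair, expect nearer 40% to remain incomplete, at the price of about 30% fewer identifications. Request stepped FAIMS too, if they have it.

Afterward, add up reporters from scans within 10 ppm in deconvolved mass and 30 seconds in retention time, and analyze only cysteine-containing forms with six values. Check your targets now, because alphaB-crystallin has no cysteine, and any reporters assigned to it would point to co-isolated proteins.

My estimates derive mainly from bacterial proteins, so get a pilot run on lens material. Multiply your expected identifications by its cysteine-containing fraction and its reporter completeness to see how many forms you can compare.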